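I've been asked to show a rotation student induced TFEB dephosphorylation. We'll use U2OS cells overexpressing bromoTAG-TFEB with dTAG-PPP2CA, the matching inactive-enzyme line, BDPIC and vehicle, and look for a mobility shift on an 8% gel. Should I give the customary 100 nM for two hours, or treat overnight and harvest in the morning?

I'm relying on a bridging molecule to change a protein's state, and some bridges make the protein dwindle instead. TFEB-Halo fades without shifting under the chloroalkanes HDPIC and PhosTAC7, for reasons still unclear. If that applied here, I'd be choosing a time for a shift that wasn't coming.

But that failure belongs to a particular tag and ligand combination. Ours is bromoTAG with non-covalent BDPIC, which is known to work with this target, phosphatase and cell type. With overexpressed proteins, the shift peaks within about half an hour, so waiting overnight gains me nothing.

I'll give 100 nM for two hours and run the lanes as planned.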